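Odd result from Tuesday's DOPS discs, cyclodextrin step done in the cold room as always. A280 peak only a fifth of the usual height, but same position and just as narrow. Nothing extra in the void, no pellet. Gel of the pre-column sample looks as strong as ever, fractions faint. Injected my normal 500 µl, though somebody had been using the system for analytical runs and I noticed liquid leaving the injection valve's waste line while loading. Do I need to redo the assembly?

No, the assembly is probably fine. My bet is that the last user left a 100 µl loop on the valve, so about 400 µl of your 500 went to waste. That fits a fifth of the signal with unchanged position and width. The faint fractions argue against a detector fault, and a bad assembly would usually give a pellet, a void peak or a shifted profile.

Check the label on the loop. Liquid at the waste line isn't proof by itself, because loading always displaces buffer. If the loop is unmarked, fill it with water, push that out with air into a tube and weigh it. If it really is 500 µl, check the fittings and port connections, and that the method flushes the whole loop, since an analytical method might inject only 100 µl.

Fit a 1 ml loop, which holds 500 µl without overflow losses, rinse it and empty it with 2 to 3 ml of buffer during injection. Leave the syringe in until you've injected so the sample can't siphon out. Then run any remaining assembly mix.

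Tuesday's peak fractions should be good discs, just dilute, so pool them and concentrate gently on a 30 or 50 kDa filter. You only need another assembly if that leaves you short.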